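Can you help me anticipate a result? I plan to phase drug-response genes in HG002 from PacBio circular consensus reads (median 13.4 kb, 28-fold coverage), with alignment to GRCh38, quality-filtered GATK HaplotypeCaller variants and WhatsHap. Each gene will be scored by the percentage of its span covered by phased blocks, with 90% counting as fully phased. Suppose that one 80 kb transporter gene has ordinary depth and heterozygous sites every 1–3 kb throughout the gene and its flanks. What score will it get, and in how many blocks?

Let's start with what the score responds to. WhatsHap joins heterozygous sites when reads cover them together, and a block runs from the first site to the last in a connected chain. We are therefore measuring how much of the gene lies under unbroken chains.

We might worry that an 80 kb gene is about six reads long, so no read can phase it alone. But overlapping reads pass the phase along, and each only needs to bridge neighbouring sites. Take our worst gap, 3 kb. Roughly 28 × (1 − 3/13.4), or 22 reads, should span it, and a typical read carries about four to thirteen heterozygous sites. Even if filtering removed two consecutive sites and left a 9 kb gap, we would have roughly nine bridging reads. Longer genes do have more chances to contain a gap approaching read length, but we have been told this one has none. Heterozygous sites in the flanks also carry the block past both ends, so we lose nothing at the edges.

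Could we get the same score without real phasing? Block coverage doesn't reveal switch errors, and mismapped reads from a related gene could supply false links. However, an error would have to outweigh many accurate reads agreeing across several sites, and ordinary depth gives us no hint of a collapsed duplication. If the linking information were absent, as in a long homozygous stretch, we would see blocks ending on either side and a lower score. Our marker spacing excludes that.

So we should expect a score of 100%, in a single block that spans the whole 80 kb and extends into both flanks. The gene will count as fully phased.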